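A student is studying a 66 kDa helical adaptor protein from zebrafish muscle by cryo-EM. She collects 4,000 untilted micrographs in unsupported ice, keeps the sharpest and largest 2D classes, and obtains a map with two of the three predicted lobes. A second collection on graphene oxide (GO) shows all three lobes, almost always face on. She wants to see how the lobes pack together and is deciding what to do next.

**Question 1. Why is it premature to abandon the first dataset and tilt the GO grids?**

Her map represents only the commonest particles. Those may have been damaged at the air–water interface, while a minority stayed whole and adopted orientations absent on GO. Choosing large, sharp classes would have excluded that minority. Tilting weakens the signal, so she should search the untilted images first.

**Question 2. How should she search them?**

She processes the GO data alone and compares similar views across preparations to recognize the third lobe. Next comes the decisive step. She restores the entire unsupported stack, including rejected classes, removes the heavily populated two-lobed classes, and reclassifies the remainder in 2D with more classes. She varies the class number and repeats until new complete views stop appearing. Any class showing secondary structure and the third lobe stays, even a sparse one. She relies on this selection because 3D classification can leave whole and partial molecules mixed. Since support for the approach is limited to one protein, she counts her own intact fraction.

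**Question 3. What should she do with the outcome?**

She compares orientation distributions. If they are complementary, she pools the intact particles, deletes duplicates and refines them together. If the needed views are still rare, she collects more untilted data from the thinnest unsupported ice that holds particles, preferably on holey gold for consistent quality. The number of micrographs equals the particles needed divided by the intact yield per micrograph.

She then checks angular coverage, directional resolution and the helix count against prediction, tightening her selection if the third lobe fades. She also remembers that GO could be stabilizing a naturally disordered lobe.

If intact classes are absent or only face on, she records a trial at 30–35° tilt. Results vary, so she continues only if it gives detailed new views and a better map.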